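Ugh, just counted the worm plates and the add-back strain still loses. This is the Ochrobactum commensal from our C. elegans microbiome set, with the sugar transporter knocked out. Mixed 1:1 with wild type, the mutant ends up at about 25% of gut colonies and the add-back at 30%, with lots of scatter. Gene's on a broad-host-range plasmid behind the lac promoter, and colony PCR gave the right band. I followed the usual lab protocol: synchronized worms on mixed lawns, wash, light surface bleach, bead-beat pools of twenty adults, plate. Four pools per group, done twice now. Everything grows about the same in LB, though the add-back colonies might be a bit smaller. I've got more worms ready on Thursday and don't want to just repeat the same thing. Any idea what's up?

I'd suspect the plasmid first, especially with those smaller colonies. That said, four scattered pools can't separate 25% from 30%, so partial rescue is still possible.

1. The plasmid may be costly or getting lost. Patch about 50 add-back colonies from your worm plates onto its antibiotic today, provided those plates didn't select for it. Many sensitive colonies mean loss. To control for cost, give the wild type and mutant empty vector.
2. Expression may be wrong. The lac promoter can be weak outside E. coli, while too much transporter can be toxic, and PCR only shows the insert is there. Sequence the plasmid and grow all three strains with the transporter's sugar as sole carbon source, since LB won't test function. If the mutant grows poorly and the add-back does too, the construct isn't rescuing.
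3. The knockout may disrupt downstream genes. If it's in an operon, check them by RT-qPCR or add back the whole operon.

On Thursday, use eight to ten pools per group and plate the lawns at harvest, which tells you whether the loss happens before the gut. Include the empty-vector strains if they're ready, and plate the last wash to check the bleaching.

If cost, loss or expression is to blame, switch to a single chromosomal copy under the native promoter.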